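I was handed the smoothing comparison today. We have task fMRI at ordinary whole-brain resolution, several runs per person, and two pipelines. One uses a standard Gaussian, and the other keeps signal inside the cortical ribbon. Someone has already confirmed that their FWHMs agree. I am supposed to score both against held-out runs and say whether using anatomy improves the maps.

What does that confirmation buy me? It only fixes how far signal travels. The ribbon offers fewer voxels within that distance, so its smoother could win just by averaging less. I need equal noise reduction. I'll feed both pipelines repeated unit-variance white noise, take N = 1/output variance per voxel, and shrink the Gaussian until the gray matter medians agree. Real noise is correlated, so I'll compare residual variances too. Anatomy gets credit only if it beats that Gaussian. I also need unsmoothed maps, or I could mistake less damage for improvement.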